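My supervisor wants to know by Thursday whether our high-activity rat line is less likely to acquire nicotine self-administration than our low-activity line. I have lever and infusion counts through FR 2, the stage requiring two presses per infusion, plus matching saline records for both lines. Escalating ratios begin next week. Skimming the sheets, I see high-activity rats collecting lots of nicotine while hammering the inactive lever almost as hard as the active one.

Thursday's answer will have to be provisional. Those rats may have no reason to choose a lever while nicotine is so cheap. If I discard them, I could turn slower discrimination into an apparent failure to acquire, and our demand curves would describe only early discriminators.

What counts as lots? A published cutoff cannot capture these lines' background pressing. I'll calculate each line's upper 95% saline bound, mean + t × SD/√n, for n controls and n − 1 degrees of freedom, across the same rolling three-session windows.

Every patent rat above it continues next week, whatever its preference. I'm deciding now that averaging 2:1 active to inactive over three consecutive escalation sessions makes a previously unselective rat a late acquirer, demand data included. I won't impose the intake bound again, since price suppresses consumption. Low takers and rats that never choose remain non-acquirers.

I'll show FR 1, FR 2, and final proportions together. This approach has little validation, so I'll also fit demand with the late group left out.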